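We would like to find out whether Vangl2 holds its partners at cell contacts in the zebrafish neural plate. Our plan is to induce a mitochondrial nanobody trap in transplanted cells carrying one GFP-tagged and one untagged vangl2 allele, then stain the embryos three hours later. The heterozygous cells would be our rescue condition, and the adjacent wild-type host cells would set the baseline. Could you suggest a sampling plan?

Junctional staining reflects complexes built across two cells, so your baseline can respond too. In fly wings, trapping tagged Dishevelled releases Prickle despite untagged protein, even in distal neighbors. Nulls show no release, and after cleavage it fades within an hour. Whether or not abrupt loosening of complexes is responsible, you need the same check in fish. Trap quickly, then fix immediately and an hour later. Stain several partners inside grafts and outward on every side, including uninduced, induction-only and trap-without-target embryos. If partners move in heterozygous cells, drop the rescue claim. If hosts respond, use separate embryos for the baseline.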